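A yeast geneticist who adds gene copies by nicking DNA on both sides of a repeat array would expect two strong nicks to work best. Yet one strong and one moderate nick can add more copies, possibly because simultaneous breaks obstruct repair.

An analyst mapping salicylate in tissue by mass spectrometry meets a similar reversal. A little peracetic acid in the sprayed coating lifts the signal, but twice the best amount is worse than none, probably in part because the crystals coarsen. In both jobs, the useful setting lies short of the strongest.

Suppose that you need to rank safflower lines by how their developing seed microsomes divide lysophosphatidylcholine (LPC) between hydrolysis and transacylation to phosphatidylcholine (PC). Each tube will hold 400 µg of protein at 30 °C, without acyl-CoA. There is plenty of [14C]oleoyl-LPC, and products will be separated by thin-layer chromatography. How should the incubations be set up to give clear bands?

The need for clear bands invites a generous dose of reactant. Driving a process harder can change what it makes, however, so that the wanted output falls. LPC dose is the counterpart of nick strength or additive concentration, although no common mechanism is implied. In safflower microsomes, a large excess can make free fatty acid the main product, so a line that transacylates well could be ranked as poor. The evidence is thin, and the threshold and cause are unknown. Unlike the analyst, you have a natural starting dose, because the membranes already contain LPC.

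1. Isolate each line's LPC on a plate, and quantify its fatty acid methyl esters by gas chromatography with an internal standard. Expect about 14 nmol/mg protein.
2. Add an amount, A, at or just below the endogenous amount per tube, E. Here 4–5 nmol should suit. Raise specific activity if bands are faint.
3. Count diacylglycerol with PC, its probable source.
4. For absolute amounts, multiply the stock specific activity by A/(A + E).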